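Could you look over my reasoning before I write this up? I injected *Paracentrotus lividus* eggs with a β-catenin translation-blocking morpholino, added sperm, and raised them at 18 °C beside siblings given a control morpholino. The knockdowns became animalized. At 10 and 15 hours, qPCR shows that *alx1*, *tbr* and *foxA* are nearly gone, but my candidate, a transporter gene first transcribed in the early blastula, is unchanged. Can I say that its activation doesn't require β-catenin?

Yes, within the resolution of your qPCR. An unchanged transcript misleads when the block begins after fertilization, because some 20 minutes of β-catenin production can activate skeletogenic genes even in embryos that end up animalized. You injected before adding sperm, so that early production was blocked, as the loss of *alx1* and *tbr* supports.

Proceed with the ordinary analysis. Normalize to stable reference genes, calculate fold changes against sibling controls, and report their uncertainty. State that the candidate's overall expression shows no detectable β-catenin requirement at either stage. You need no additional timing experiment.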